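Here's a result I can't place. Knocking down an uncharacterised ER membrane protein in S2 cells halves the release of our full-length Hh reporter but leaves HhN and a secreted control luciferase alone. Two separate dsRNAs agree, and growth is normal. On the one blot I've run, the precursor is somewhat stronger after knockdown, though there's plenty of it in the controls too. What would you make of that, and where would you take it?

My best bet is that the protein helps the Hh precursor fold or autoprocess in the ER. HhN bypasses cleavage and cholesterol attachment, so that would explain the selectivity, while your controls argue against off-target effects or a general secretion defect. One blot is only a hint, though, especially as overexpressed Hh often leaves plenty of precursor. Cleavage uses cholesterol, which S2 cells can't make and complete medium may undersupply, so the knockdown could also be worsening a shortage.

I'd first run three independent knockdowns, with and without 1× cell culture cholesterol concentrate throughout, and quantify precursor and processed product in lysate and medium, using lower expression and unsaturated exposures. Include a catalytic cysteine mutant as an uncleaved marker. Cholesterol may improve cleavage and release in controls too, so look for a smaller fold effect of knockdown, which would suggest a role in sterol supply.

More precursor with less total processed product would support impaired processing. Normal cleavage with product retained in cells would point to my second choice, trafficking or release of cholesterol-modified Hh. Surface staining without permeabilisation helps separate those, since less surface Hh suggests trafficking and more suggests release. Extra precursor could also reflect slower ER-associated degradation, although that alone wouldn't readily explain reduced secretion.

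If the blots are ambiguous, use a cycloheximide chase or, better, a pulse-chase to see whether precursor becomes product more slowly. Then rescue with an RNAi-resistant construct and confirm with untagged Hh. Meanwhile, search for homologues and predicted structural similarity to chaperones or sterol-handling proteins. If it holds up, knockdown in the wing disc posterior compartment would test it on endogenous Hh.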